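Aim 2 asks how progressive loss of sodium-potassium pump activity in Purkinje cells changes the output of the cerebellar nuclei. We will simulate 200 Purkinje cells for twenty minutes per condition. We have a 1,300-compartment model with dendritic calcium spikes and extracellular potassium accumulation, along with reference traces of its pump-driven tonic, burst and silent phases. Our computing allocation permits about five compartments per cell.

We will build each cell with a long, thin, active coupling compartment between soma and dendrites, and tune its length before running the network. Ordinary branch collapse shortens the tree even when area is corrected. This can eliminate tonic firing in Purkinje models, just as it can eliminate bursting in neocortical pyramidal models. Our control cells would then already burst excessively, confounding the pump effect. Adding dendritic load would not restore the missing distance.

1. We will retain the soma and collapse the dendrites into three cylinders in series. Each will have radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, using the radii and lengths of its merged branches.
2. We will insert the coupler with dendritic active and passive properties, starting at 400 µm long and 3 µm in diameter. It and its neighbor will take smooth-dendrite capacitance, and the distal pair will take spiny-dendrite capacitance.
3. We will calculate C as original dendritic area divided by reduced dendritic area, including the coupler. Dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities will be multiplied by C.
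4. We will adjust the coupler at our axial resistivity, recalculating C each time, until all three phases match. This step deserves the most effort. Immediate bursting calls for more length. Absent bursting calls for trying both longer and shorter couplers.
5. We will fit potassium accumulation to tonic duration, starting from the original rate coefficient divided by C and lowering it if needed. Multiplying it by C would cut the tonic phase short.
6. We will compare somatic and dendritic voltages with the reference, requiring no calcium spikes during tonic firing and one per burst. Increasing pump block should drive both models into continuous bursting and then depolarization block.

The approach has only qualitative support, and the coupler is not anatomical. We will therefore also compare synaptic responses between the models before interpreting nuclear output.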